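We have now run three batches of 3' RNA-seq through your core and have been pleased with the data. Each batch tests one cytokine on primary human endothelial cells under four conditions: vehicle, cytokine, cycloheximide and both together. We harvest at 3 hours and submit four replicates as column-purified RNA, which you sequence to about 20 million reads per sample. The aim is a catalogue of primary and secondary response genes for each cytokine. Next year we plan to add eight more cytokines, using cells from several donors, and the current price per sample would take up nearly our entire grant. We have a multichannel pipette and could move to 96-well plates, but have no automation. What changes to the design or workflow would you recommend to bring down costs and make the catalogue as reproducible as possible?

We'd recommend moving to 96-well plates and an early-barcoding 3' method, such as BRB-seq or prime-seq. Pooling after reverse transcription removes most of the library cost and needs only a multichannel pipette. Replace columns with bead cleanup, or use a direct-lysis version. About 5 million reads per sample is usually adequate, although you will lose some weakly expressed genes. Subsampling your existing data will show how many.

Share controls, too. Eight cytokines with and without cycloheximide, plus vehicle and cycloheximide alone, make 18 conditions per donor instead of 32. Use donors as your replicates, ideally six, with duplicate treatment wells and four wells of each control. That makes 40 wells per donor and harvest, or 24 if you pool treatment duplicates before barcoding.

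Spend some savings on an earlier harvest, around 1 hour. RNA can catch up under cycloheximide, even when the drug does little alone, so secondary genes may look primary at 3 hours. Your pilot can show how much this matters in endothelial cells.

Keep each donor's full set on one plate per harvest, vary positions and fill edge wells with PBS. Fix passage, confluence, serum and cytokine lots, and dose from a prepared dilution plate. Freeze lysates at each harvest for processing together.

For classification, include donor in the model and test the cytokine by cycloheximide interaction at each time. Call genes primary if resistant from their first rise, and probably secondary if partly inhibited early. Leave an unresolved category for borderline genes and those tested only at 3 hours, including your existing primary calls.

Before committing, pilot one previous cytokine at both times with about 15,000 to 20,000 cells per well, alongside leftover purified RNA, and retain it as a reference in later batches. If direct lysates perform poorly, bead-purified RNA preserves most of the savings.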